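Three hours at 31°C brings out large stress granules in the core of a nematode's gonad, provided that the worm grew up at 20°C. Raise it at 24°C and those granules hardly appear, possibly because it has acclimated. An identical challenge gets a different response, depending on the life that came before it.

Now let's try a plan from another field.

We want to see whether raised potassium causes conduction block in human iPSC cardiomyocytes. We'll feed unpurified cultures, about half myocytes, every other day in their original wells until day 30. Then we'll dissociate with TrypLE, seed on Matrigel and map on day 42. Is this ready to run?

Notice that these cells face a challenge too, being pulled apart and made to reconnect, and they come to it with a past. Dissociation is our heat shock, and the month in the wells is our rearing period. The worms can't tell us the outcome, but we know that beyond about day 20 these cultures tend to reassemble as badly connected clusters. We don't know why. We could end up crediting potassium with block in a sheet that was already failing.

So change the calendar. How old the cells are when you lift them matters separately from how old they are when you record. Replate between days 12 and 18, once coordinated beating appears, and always allow at least 10 days afterwards. Here, replate on day 15 and let the sheets mature where they lie until day 42.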